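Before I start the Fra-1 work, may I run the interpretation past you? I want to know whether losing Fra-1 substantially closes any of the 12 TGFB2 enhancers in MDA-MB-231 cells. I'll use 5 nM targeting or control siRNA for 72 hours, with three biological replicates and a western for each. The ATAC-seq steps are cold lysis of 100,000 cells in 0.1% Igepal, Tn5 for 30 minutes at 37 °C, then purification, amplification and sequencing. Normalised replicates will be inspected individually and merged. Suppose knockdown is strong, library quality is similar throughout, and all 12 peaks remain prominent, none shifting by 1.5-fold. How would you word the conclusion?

I'd write: "Fra-1 knockdown for 72 hours did not substantially reduce chromatin accessibility at any of the 12 TGFB2 enhancers in MDA-MB-231 cells. All remained accessible, with changes of less than 1.5-fold across three biological replicates."

My first thought with a negative ATAC result is whether the assay could have concealed a change. Tn5 has sequence preferences, and amplification favours some fragments over others, so peak height is an imperfect measure of openness. That matters if you rank one enhancer against another. You are comparing each enhancer with itself, though, with the same sequence, cell number and reaction conditions, so those biases should largely cancel in the ratio.

Could Tn5 keep producing a strong peak at an enhancer that had closed? I can't see that happening here. Nucleosomes packing over the site would restrict insertion and the peak would fall towards its surroundings. Your conditions are ordinary ones for detecting that, and with similar library quality there is no reason to expect a technical difference that would offset closure at just these sites.

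The westerns establish that the protein was depleted, and inspecting replicates separately ensures that merging hasn't hidden a disagreement. I'd show the individual tracks and the 12 fold changes beside the blots. Keep the word "substantially", since small shifts remain possible, and you can say with confidence that these enhancers stay open when most Fra-1 is removed.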